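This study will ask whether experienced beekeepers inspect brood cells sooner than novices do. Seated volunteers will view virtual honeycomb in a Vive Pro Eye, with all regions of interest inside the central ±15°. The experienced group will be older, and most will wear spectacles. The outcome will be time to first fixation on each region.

**Inclusion.** One failed calibration will not exclude anyone, since that rule could selectively remove experienced keepers. Informal experience indicates that spectacles tend to push the rubber light flaps over the tracker's illuminators, and that calibration generally succeeds with the flaps down and the headset warm. Operators will warm it until all lenses stay free of fog and fold the flaps down during fitting. After any failure they will check both, however clear the picture, then refit and recalibrate.

**Quality.** Calibrated spectacle wearers still give less accurate and less precise gaze, which could distort the expertise comparison. Every session will therefore include head-fixed targets spanning the comb's positions and depths. We will skip 0.5 s per target and compute the mean and standard deviation of angular error over the following 1 s, reporting both by group and eyewear. Region sizes will be piloted with spectacle wearers included.

**Decision.** Sessions that resolve neighboring regions will be retained. Otherwise we will refit and remeasure, then try the volunteer's own contact lenses if available, and exclude only if the regions remain indistinguishable.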